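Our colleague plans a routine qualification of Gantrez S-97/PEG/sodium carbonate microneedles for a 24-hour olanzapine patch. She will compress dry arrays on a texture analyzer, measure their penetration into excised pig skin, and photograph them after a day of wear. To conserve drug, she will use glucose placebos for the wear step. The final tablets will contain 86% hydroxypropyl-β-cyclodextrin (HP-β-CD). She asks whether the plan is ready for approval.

The plan needs revision because it would approve an unsuitable array. These needles perform well dry and keep their tips under glucose. Under olanzapine tablets that are about four-fifths HP-β-CD or more, they leave tips embedded after 24 hours. The placebo removes the very condition she needs to examine.

I recommend changing to citric-acid-crosslinked PVA/PVP, which comes out intact under such tablets without sacrificing delivery. She should cast 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, dry the arrays, and heat them at 130 °C for three hours. Making the final tablet with glucose is no solution, since olanzapine delivery then becomes undetectable.

If she prefers some other gel, glucose belongs only in the control group. She would need about five arrays per tablet type, worn for 24 hours in skin over 37 °C buffer, removed alike, and examined under magnification along with the skin. Approve that gel only if the real tablet dissolves and no needle loses any part.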